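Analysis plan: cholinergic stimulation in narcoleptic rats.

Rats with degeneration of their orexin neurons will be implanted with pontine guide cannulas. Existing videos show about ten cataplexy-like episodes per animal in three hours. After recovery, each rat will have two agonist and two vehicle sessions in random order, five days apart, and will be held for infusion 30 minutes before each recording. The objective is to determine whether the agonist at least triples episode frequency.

The available baseline comes from intact animals, whereas every control session will follow cannulation and a fresh infusion. In narcoleptic mice, that combination can eliminate roughly 95% of episodes, far beyond a customary surgical allowance. Support is limited and transfer to rats is uncertain, so pilot rats will be recorded preoperatively, after healing and after vehicle.

Until then, we will assume 0.5 episodes per vehicle session, or m = 1 across both. For rate ratio R, 80% power and two-sided 5% significance, n = 7.85 × [1/m + 1/(Rm)] / (ln R)². Tripling requires nine rats, or 22 if 2% of baseline remains and five if 10% does. Negative binomial simulation from the pilot will fix final enrollment. Detecting a halving would take about 50 rats, so a null result will not exclude suppression.

Counts will be compared with vehicle within animals, with preoperative rates, wheel running and inactivity reported alongside. Durations will be summarized separately. Any rise that remains below the preoperative level may partly represent relief of procedural suppression.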